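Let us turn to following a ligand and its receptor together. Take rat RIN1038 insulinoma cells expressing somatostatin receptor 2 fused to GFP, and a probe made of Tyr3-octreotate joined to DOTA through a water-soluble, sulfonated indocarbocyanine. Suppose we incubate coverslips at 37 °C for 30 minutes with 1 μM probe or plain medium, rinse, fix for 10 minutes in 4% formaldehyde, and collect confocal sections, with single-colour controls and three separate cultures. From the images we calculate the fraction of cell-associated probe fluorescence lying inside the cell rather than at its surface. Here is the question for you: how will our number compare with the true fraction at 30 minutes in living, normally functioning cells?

Our number should be close to the true fraction, and both should be high, with most of the probe inside the cells.

Tyr3-octreotate is an agonist, and 1 μM is far above the concentration we expect to need for receptor occupancy. At 37 °C, occupied receptors enter the cell within minutes. By 30 minutes we should see probe in endosomes and a perinuclear cluster, largely overlapping with GFP, and relatively little at the surface.

We might wonder whether the conjugate harms the cells enough to change that traffic. It would have to disrupt energy supply or membrane integrity within half an hour, and we have little reason to expect either. The sulfonated dye and polar chelator hinder passive entry, so the probe should not accumulate in mitochondria as lipophilic cationic cyanines do. Micromolar DOTA cannot deplete the millimolar calcium and magnesium in the medium. Somatostatin signalling can slow growth, but that takes many hours to days, and we collect our images after fixation, so imaging light cannot disturb uptake.

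Rinsing removes free probe while largely sparing the tightly bound ligand, and formaldehyde arrests traffic and can anchor the peptide through its lysine. Confocal sections let us separate the rim from the interior, apart from a few vesicles just beneath the membrane, and the single-colour controls account for bleed-through. We can therefore take our measurement as a fair estimate of internalisation in healthy living cells.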